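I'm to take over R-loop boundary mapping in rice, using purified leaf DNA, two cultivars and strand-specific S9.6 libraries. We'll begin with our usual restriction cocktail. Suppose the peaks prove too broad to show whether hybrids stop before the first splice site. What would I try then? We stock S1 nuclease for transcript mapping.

I'd be relying on an enzyme to pare away everything up to the thing I want to measure. Unless it also leaves that thing unharmed, I get a crisp edge in a false place.

With Arabidopsis DNA, S1 gives less faithful strand-specific maps, and it misplaces a synthetic junction, maybe because the hybrid itself is attacked. For rice that is only a suspicion, but a shifted edge could land on the wrong side of my splice site.

So I'd buy mung bean nuclease, which clears the displaced strand and cuts junctions while mostly sparing hybrids. I'd titrate around the Arabidopsis dose of 5 U per 100 µl, overnight at 37 °C, with a restriction library alongside. Peaks should stay on the same loci and strands, and I'd keep the dose that sharpens them without losing known ones.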